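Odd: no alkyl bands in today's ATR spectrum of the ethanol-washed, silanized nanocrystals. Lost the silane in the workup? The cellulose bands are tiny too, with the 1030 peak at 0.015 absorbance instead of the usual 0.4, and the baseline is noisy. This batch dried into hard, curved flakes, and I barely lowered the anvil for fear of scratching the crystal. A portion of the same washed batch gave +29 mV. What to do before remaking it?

This looks like poor ATR contact. With cellulose at about 4% of its usual intensity, weak alkyl bands would vanish into the noise. Assuming the starting crystals were negative, +29 mV strongly suggests your cationic silane survived washing.

1. Clean the crystal and collect a fresh background.
2. Grind a few flakes finely, cover the crystal, and apply normal anvil pressure. Diamond tolerates this easily, but respect the limits for ZnSe or germanium.
3. Get the 1030 peak near 0.4, collect 64 scans, and compare 2850 to 2960 cm⁻¹ with untreated material after normalizing.

If the signal stays weak, try a KBr pellet. If cellulose looks strong but alkyl bands remain unclear, check silicon or nitrogen by XPS or elemental analysis before remaking anything, since infrared can miss light coverage.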